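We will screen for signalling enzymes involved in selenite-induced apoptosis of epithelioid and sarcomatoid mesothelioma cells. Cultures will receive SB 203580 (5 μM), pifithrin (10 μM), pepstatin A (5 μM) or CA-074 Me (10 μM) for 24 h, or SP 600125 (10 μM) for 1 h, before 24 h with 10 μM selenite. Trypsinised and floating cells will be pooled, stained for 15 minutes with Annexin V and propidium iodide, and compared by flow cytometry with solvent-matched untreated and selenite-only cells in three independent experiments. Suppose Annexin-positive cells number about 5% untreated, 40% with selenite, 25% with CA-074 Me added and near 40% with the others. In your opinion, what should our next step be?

Selenite adds about 35 percentage points of Annexin-positive cells, and CA-074 Me removes 15 of them, or a little over 40% of the induced death. Since you pool floating and attached cells, that is unlikely to come from losing the dead ones.

One thing to weigh is whether the inhibitors are toxic themselves, as you have no inhibitor-only cultures. Toxicity would add dead cells, so it wouldn't readily explain the fall to 25%, and would if anything make you underestimate the protection. It could hide a benefit from another compound, but hiding a comparable one would take roughly 15 points of toxicity that happened to cancel it. These are ordinary working concentrations, and all four landing near 40% is more simply explained by little effect. Inhibitor-only wells are easy to include next time, but they are no reason to repeat the screen.

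The more relevant question is what CA-074 Me is hitting. It is used as a cathepsin B inhibitor, but at 10 μM over this period the ester can also inhibit cathepsin L inside cells. That could change which enzyme you name, although it would still point to lysosomal cysteine proteases. The lack of protection by pepstatin A is weaker evidence against cathepsin D, because it enters cells poorly.

I would follow up cathepsin B as the lead. Knock it down or out in both the epithelioid and sarcomatoid cells, with cathepsin L knockdown for comparison, and see whether that reproduces the protection and leaves CA-074 Me with little further effect. Alongside this, run a short CA-074 Me dose series with a cathepsin activity assay, and look for lysosomal permeabilisation and cytosolic cathepsin B before the cells become Annexin-positive. For now, you can say that selenite-induced death is partly sensitive to CA-074 Me, consistent with a cathepsin B contribution, while the other inhibitors gave no protection under these conditions.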